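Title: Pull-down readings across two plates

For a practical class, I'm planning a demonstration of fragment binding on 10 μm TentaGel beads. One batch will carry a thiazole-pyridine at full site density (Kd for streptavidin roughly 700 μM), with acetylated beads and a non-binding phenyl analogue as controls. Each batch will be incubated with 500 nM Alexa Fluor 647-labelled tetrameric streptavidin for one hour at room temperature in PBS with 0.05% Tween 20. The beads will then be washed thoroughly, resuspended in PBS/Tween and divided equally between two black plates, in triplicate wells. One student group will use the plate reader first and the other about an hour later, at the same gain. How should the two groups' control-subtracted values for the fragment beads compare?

The first thing to check is whether such a weak binder holds on for an hour. A single 700 μM interaction probably lasts milliseconds or less, and 500 nM protein would occupy under 0.1% of isolated sites. However, fully loaded TentaGel carries roughly 0.2 mmol/g, giving a local fragment concentration of tens of millimolar or more, around a hundred times the Kd. A tetramer can engage several fragments and rebind much faster than it escapes. Sites are also plentiful, at roughly 200 nmol per milligram against 50 pmol of protein per 100 μL. Protein that survives thorough washing should therefore leave only slowly.

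More importantly, you aren't washing again after dividing the beads. Any streptavidin released during the wait stays in the well, where the reader still detects it. Release would matter only if a large fraction came off and its brightness or detection efficiency changed substantially, for example through relief of dye quenching. That is unlikely to dominate here.

Settling is faster. These beads sink at roughly a few micrometres per second, clearing a few millimetres in 10 to 30 minutes. The first group could therefore read a suspension and the second a settled layer, which can shift the signal depending on the optics. Mixing just before each reading removes that difference.

I would expect both groups to get about the same control-subtracted value, within pipetting scatter, with the fragment beads clearly above both controls. Keep the waiting plate covered and dark, and have both groups resuspend the beads before reading.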